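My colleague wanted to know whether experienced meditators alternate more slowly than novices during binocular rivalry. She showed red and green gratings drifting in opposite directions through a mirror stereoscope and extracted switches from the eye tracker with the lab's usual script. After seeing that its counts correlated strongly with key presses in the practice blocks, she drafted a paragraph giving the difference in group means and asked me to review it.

Most of us would check the correlation and move on, as she did. Yet an optokinetic nystagmus detector can correlate near 0.9 while giving slow switchers too many events and fast switchers too few. Her difference is probably an underestimate.

The next temptation is to reduce smoothing to rescue brief percepts. That is premature unless misses actually cluster among closely spaced switches. Steady false alarms combined with proportional misses would produce the same compression.

I recommended plotting script rate against key press rate, with the identity line, for both groups. The slope estimates the detected fraction h, and the intercept estimates false alarms per minute, f. Evidence for compression is narrow and noisy presses also flatten slopes, so she should confirm the fit using physical motion reversals.

With shared errors, she should divide her difference by h. If meditators blink less or otherwise yield different errors, the bias could go either way, and each group needs its own correction, (measured rate − f)/h. She should bootstrap observers through the entire calculation and report both versions.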